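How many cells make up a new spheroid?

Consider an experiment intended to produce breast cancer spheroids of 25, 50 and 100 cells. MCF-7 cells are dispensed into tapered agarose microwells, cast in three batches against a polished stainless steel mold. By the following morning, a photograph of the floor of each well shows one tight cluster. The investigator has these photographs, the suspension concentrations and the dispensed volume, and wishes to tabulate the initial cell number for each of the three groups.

The figures 25, 50 and 100 describe what was meant to enter the wells. Even with perfect dispensing, they are upper bounds on what entered the spheroids. Agarose can tear as it separates from a mold, including a polished or coated one, and the resulting crevices catch falling cells without any adhesion. Roughly one cell in ten to one in two may be stranded, and only a minority come down over the next few days. A nominal 100-cell spheroid could thus begin with 50 and still look flawless.

The essential measurement is a survey of the walls, which photographs of the floor leave out. First establish delivery by counting about ten dispenses of each stirred suspension. Then define a starting time and image several wells per group and casting batch at every depth from rim to floor. Spare wells with fluorescently labeled cells simplify the counting. Apply these relations:

Starting number = cells delivered − cells outside the aggregate

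Collected fraction = starting number / cells delivered

Verify the result with nuclear counts on a few aggregates before appreciable division. Give seeded and starting numbers their own columns, and include the standard deviation, wells examined and time. Where essentially no cells lie outside the cluster, the delivered count suffices. Where nobody looked, the table should say "cells seeded per well; incorporation not measured." Evidence on typical losses is sparse, and molds and cells differ, so no standard discount can replace observation.

Large or uneven losses are a reason to dispense with the mold. Each well of a 96-well plate receives 100 µL of 1.5% agarose at 40 °C. Filtered air at 25 °C is blown for 30 seconds at about 10 L/min through a flat-tipped, 260 µm bore needle centered 3 mm above the surface, leaving a smooth U-shaped hollow. Flow and distance need joint adjustment, since a feeble jet makes no proper cavity and a fierce one sets the liquid oscillating. Imaging should then confirm that cells clear the walls within about five minutes.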